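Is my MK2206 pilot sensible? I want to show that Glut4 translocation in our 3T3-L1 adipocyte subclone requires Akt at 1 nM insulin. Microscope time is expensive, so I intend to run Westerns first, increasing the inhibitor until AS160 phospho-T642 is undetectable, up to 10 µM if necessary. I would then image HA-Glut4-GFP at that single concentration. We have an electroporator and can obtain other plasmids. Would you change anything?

Yes, I would let the imaging choose the concentration. In 3T3-L1 adipocytes at 1 nM insulin, MK2206 can eliminate translocation while only partly reducing phospho-T642. Your pilot could therefore reject a dose that already works and push you to one whose specificity is harder to establish.

Nobody knows why the band persists. Translocation might need a threshold level of phosphorylation, or some signal might be background or AS160 that does not control Glut4. Results also differ from lab to lab, so run both assays once in your subclone.

1. Express HA-Glut4-GFP. For the rescue dishes, electroporate 45 µg of reporter with 30 µg of plasmid encoding drug-resistant Akt2-W80A.
2. Remove serum for 2 hours. Add vehicle or MK2206 at 0.01, 0.03, 0.1, 0.3, 1 and 3 µM for 60 minutes, then incubate for 30 minutes with or without 1 nM insulin.
3. Fix the cells and stain surface HA without permeabilizing. Measure background-corrected HA/GFP in at least 50 cells per condition.
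4. Blot parallel dishes for phospho-T642 over total AS160, staying within the linear range.
5. For each assay, subtract basal and divide by the insulin response in vehicle. If phosphorylation outlasts translocation, dosing by Western would give too much drug. If translocation outlasts the band, it would give too little.
6. Find the lowest dose that returns translocation to basal. A dose of 1 µM is workable in 3T3-L1 cells, but go by your own curve.
7. Since your claim concerns Akt, confirm that W80A restores translocation at that dose and leaves it unchanged without drug. The mutant resists up to 1 µM, but don't count on it above that. If rescue fails, check expression and try less inhibitor.

If the two curves fall together, you can save microscope time by using Westerns for later dose checks. Otherwise, keep the dose from the imaging and accept any leftover band.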